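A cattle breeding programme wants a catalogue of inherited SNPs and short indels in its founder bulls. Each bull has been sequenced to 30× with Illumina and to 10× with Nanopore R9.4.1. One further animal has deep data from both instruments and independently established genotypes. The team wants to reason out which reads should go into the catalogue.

Start by measuring short-read depth, because it determines how much a second platform could add. At depth d, each allele of a heterozygote appears in about d/2 reads. At 10× that means five, and chance often leaves too few, so even noisy extra reads help. At 30× it means fifteen, and the remaining gains lie largely in poorly mappable sequence.

Next, consider the cost. Nanopore at 10× supplies about five reads per allele, and repeat-length errors scatter these among competing indels. Such conflicts occur throughout the genome, and a caller trained on this mixture can still be misled.

Joint error equals baseline error, minus errors repaired, plus errors introduced. Here the last term dominates, and the total may roughly triple. The bulls should therefore be called from Illumina alone. The balance reverses below about 15× Illumina, or for SNPs and duplications as Nanopore approaches 30×.

Taking 1 − F1 as the error gives the test R = (1 − joint F1)/(1 − baseline F1), with the better single platform as baseline. These thresholds come from human data and labs disagree, so calculate R for each variant type in the extra animal, downsampled and withheld from training. Combine only if R is less than one.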